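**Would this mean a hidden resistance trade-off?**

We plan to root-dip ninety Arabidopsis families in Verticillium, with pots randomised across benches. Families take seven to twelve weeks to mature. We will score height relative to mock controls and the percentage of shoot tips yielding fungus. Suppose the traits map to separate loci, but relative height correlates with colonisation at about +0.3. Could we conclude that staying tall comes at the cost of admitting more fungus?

**Best answer**

Most people would ask about bench effects, but your randomisation keeps those from systematically favouring any family.

I would look instead at how much your material varies in something you aren't studying. When such a trait contributes to a score, the top scorers are partly just those that have most of it. Protein interaction predictors show this: one can look excellent at finding partners merely by guessing that proteins bind themselves, which is an easier bet.

Your extra trait is development time. In this system, slow families can be both more stunted and less colonised. Fast ones then lead on height and on fungus, and you could announce a physiological cost that is probably largely a matter of timing.

Separate loci do not make traits uncorrelated, so work out the indirect path first. Take D as days to maturity in mock plants, since infection distorts timing. With H for relative height and C for colonisation at first fruit maturity, multiply r(H,D) by r(C,D). Two values of −0.55 would give your whole +0.3. Then calculate what remains:

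[r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)]

Bootstrap families for an interval and repeat in another season, analysing each separately. Claim an association beyond development only if this remainder holds up.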